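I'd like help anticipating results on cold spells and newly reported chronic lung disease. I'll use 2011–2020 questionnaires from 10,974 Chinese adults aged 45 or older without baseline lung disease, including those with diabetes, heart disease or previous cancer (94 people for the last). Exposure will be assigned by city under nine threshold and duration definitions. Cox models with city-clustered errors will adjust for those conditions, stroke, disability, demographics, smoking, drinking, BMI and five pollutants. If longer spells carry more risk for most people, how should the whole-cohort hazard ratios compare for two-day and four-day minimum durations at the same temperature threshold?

At a fixed temperature threshold, the definitions are nested. A two-day minimum captures every spell lasting four days or more, along with the two- and three-day spells. Its hazard ratio therefore blends the effects of short and long spells, whereas the four-day definition isolates the long ones.

The whole-cohort estimate also blends people, so a subgroup responding differently could alter the pattern if it supplied enough of the diagnoses. Cancer survivors might respond differently, but 94 people are under 1% of your cohort. Even at twice the usual incidence they would contribute roughly 2% of events, too few to plausibly reverse a pattern holding for most participants.

You should therefore expect a larger hazard ratio for the four-day minimum than for the two-day minimum, with exposure expressed on the same scale. Its confidence interval will probably be wider because long spells are rarer, and the two intervals may well overlap.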